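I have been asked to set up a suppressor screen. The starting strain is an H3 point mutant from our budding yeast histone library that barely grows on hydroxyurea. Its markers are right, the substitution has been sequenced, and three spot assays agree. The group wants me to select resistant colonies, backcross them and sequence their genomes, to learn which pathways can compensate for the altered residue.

Every suppressor will be interpreted on the assumption that the substitution causes the sensitivity, and I don't know that yet. All three assays used one stock. If a secondary mutation is responsible, I will spend months finding its suppressors. Even strong library phenotypes can vanish or worsen in a remade strain, so construction comes first.

I'll take a fresh haploid with one H3-H4 locus intact and the other replaced by a different marker, and transform in the marked mutant cassette. I'll select the incoming marker, screen for loss of the old one, confirm by flanking PCR and sequencing, and cross in the second locus deletion. The wild-type control gets identical treatment. Several independent isolates go promptly into the freezer, then onto plates with and without hydroxyurea.

The backcrosses need protection too. A diploidized parent would still mate, giving triploids and many dead spores, so I'll run each parent through flow cytometry beside known haploids and diploids beforehand.

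I'll start selecting suppressors once the sensitivity recurs in my isolates and segregates with the allele.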